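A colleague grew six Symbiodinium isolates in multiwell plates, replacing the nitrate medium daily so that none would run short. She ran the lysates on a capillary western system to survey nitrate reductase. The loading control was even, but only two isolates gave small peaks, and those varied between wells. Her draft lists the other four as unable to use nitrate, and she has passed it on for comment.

The conclusion does not follow. Daily feeding kept the cells replete, a state in which this enzyme can be undetectable on a working instrument even as nitrate is assimilated. She should repeat the survey in triplicate after four days in nitrogen-free medium, sampling just before and three and six hours after adding 500 μM nitrate. The plates need light, around 150 μmol photons/m²/s, and no ammonium. Resupply should produce clearer peaks, although each isolate's timing needs a pilot. Whether an isolate uses nitrate is a question for isotope or activity assays.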